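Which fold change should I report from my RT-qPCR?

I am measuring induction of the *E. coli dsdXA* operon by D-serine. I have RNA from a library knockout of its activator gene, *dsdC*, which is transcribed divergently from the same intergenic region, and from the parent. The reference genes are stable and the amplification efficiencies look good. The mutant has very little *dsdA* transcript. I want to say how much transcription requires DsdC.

The standard choice is a ΔΔCt comparison of mutant and parent, but it credits the whole difference to the missing protein. Library deletions follow the gene boundaries assumed when they were made, and they can take a neighbor's promoter with them. That would also lower your transcript, even with the qPCR amplicon intact. Good reference genes cannot distinguish these explanations.

I don't know whether your strain is affected, so check before choosing a number. Look up the primers used to make the knockout and align their homology arms to the parent genome. Everything between the arms is gone. If there are no records, sequence across both ends of the cassette. Compare that interval with the current annotation on both strands, including the *dsdXA* promoter and the DsdC binding sites.

If the operon and those elements are untouched, use ΔΔCt. If they are damaged, your fold change describes a combined disruption. In that case, delete only an internal part of *dsdC*, sequence the junctions and prepare fresh RNA. Supplying *dsdC* alone on a plasmid should restore induction in the rebuilt strain.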